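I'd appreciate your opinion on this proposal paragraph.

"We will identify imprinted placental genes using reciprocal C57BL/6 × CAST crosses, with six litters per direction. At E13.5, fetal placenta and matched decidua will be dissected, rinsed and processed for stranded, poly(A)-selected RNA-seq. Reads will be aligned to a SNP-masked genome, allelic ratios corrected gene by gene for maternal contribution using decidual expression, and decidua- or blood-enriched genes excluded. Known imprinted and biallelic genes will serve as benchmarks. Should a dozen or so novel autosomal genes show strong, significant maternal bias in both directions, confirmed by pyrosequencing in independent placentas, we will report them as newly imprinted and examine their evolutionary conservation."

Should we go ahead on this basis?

A read carrying the mother's allele can come from a fetal cell using its maternal chromosome or from one of the mother's own cells. Once we homogenise the placenta, those sources look identical, so we need to see which steps separate them.

Reciprocal crosses deal with strain-specific expression, and SNP masking limits alignment bias. Stranded libraries reduce confusion with antisense transcripts, while restricting the claim to autosomes avoids paternal X inactivation. Maternal tissue, however, follows the mother in both crosses, just as maternal expression of an imprinted gene does.

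The decidual correction and exclusion filters should handle adhering decidua and ordinary blood well. They assume, though, that maternal cells inside the placenta express what those reference tissues express. Maternal leukocytes lodged in placental blood spaces, or decidual cells interlocked with trophoblast, can survive rinsing and may switch on different genes there. Their transcripts could be scarce in bulk decidua and blood, pass both filters and receive almost no correction.

Could so few cells produce a strong bias? They could not for a gene abundant in trophoblast, but they could where fetal expression is low. As a rough illustration, if maternal cells supply four fifths of a gene's transcripts, biallelic fetal expression reads as 90% maternal. A genome-wide screen selects for exactly these exceptions. Benchmarks expressed mainly by fetal cells would still behave properly, and pyrosequencing fresh placentas would reproduce the same mixture. A novel set that is entirely maternal adds to the suspicion.

I am fairly sure this risk warrants one addition, though some candidates may be real. Before reporting imprinting, we should transfer reciprocal hybrid embryos into recipients of the paternal strain and repeat the pyrosequencing. True imprinting will still favour the egg donor's allele, whereas contamination will favour the recipient's. Only genes that follow the egg donor should proceed to the conservation analysis.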